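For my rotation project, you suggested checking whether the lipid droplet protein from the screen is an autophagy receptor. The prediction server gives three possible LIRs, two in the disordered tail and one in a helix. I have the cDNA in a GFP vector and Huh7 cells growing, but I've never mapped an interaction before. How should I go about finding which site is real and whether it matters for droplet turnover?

I'd mutate each site separately, find which mutant loses binding, and then test whether it can rescue droplet turnover in cells lacking the protein. The two tail sites are the best bets, because a LIR usually binds in an extended conformation. Check conservation and the AlphaFold model, as the helical site may be buried or involved in droplet targeting.

Change the aromatic residue and the hydrophobic residue three positions later to alanine. Make the three single-site mutants and a double tail mutant. Alanines often suffice, but flanking residues may sustain binding, so also make a ten-residue deletion at each tail site, starting one residue before the aromatic. Sequence them all, and check that they express normally and still reach droplets. Be cautious about the helix mutant, since misfolding could also abolish binding.

While cloning, test wild type against GST-LC3B, GST-GABARAP and GST alone. HEK293T cells are convenient for making lysate. Use about 10 µg of bait on beads with 300 to 500 µg of lysate in buffer containing 150 mM NaCl and 0.5 percent NP-40. Rotate for two hours at 4 °C, wash four times and blot for GFP beside 5 percent input, checking the baits by Ponceau. Then compare the mutants. If only the double loses binding, the sites are redundant. If all still bind, try deleting the tail. If wild type doesn't bind but a p62 control does, try GFP co-immunoprecipitation from bafilomycin-treated cells before mapping further.

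Before the rescue, compare wild type and your best mutants against all six ATG8 proteins (three LC3s and three GABARAPs), since a mutant that loses LC3B may still work through the others. Use the smallest change that strongly reduces every interaction.

For function, siRNA in Huh7 suits a rotation better than making knockouts. Target the 3′ UTR so your cDNA escapes, and rescue with modest levels of wild type or mutant. Load overnight with 200 µM BSA-bound oleate, wash, and chase in low serum for up to 24 hours. Measure droplet area per cell with a far-red lipid stain, since BODIPY 493/503 overlaps with GFP. Include ATG7 knockdown to test autophagy dependence, because cytosolic lipases also shrink droplets.

A receptor should promote autophagy-dependent clearance only with its LIR intact. If yours does, follow up with an mCherry-GFP fusion, where red-only puncta will show whether it reaches lysosomes itself.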